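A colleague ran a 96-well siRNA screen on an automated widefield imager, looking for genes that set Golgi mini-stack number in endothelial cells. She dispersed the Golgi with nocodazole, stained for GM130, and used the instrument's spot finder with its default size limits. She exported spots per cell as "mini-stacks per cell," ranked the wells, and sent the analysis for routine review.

Convert every spot to a stack count before ranking anything: n = max(1, round(length/l)), summed over each cell. Begin with l = 0.6 μm, and refine it by electron microscopy if possible. Widefield blur lengthens objects, so deconvolve or calibrate against known sizes, and keep touching pairs whole when measuring.

The reason is that dispersal seems to leave many stacks joined in twos. At about 1.2 μm long, these pass generous size limits and register once. Where they make up half the spots, the exported count is a third too low, and any content per stack derived from it is half again too high. A knockdown that merely separated pairs could also rank as a hit without adding a single stack.

List the dimer fraction beside each well's result, and see whether the ranking survives modest changes in l and threshold. Inspect spots scoring three or more for crowding or incomplete dispersal. Because laboratories disagree about pairing, confirm that doubles have about twice the integrated intensity, and reimage some controls and hits at super-resolution.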